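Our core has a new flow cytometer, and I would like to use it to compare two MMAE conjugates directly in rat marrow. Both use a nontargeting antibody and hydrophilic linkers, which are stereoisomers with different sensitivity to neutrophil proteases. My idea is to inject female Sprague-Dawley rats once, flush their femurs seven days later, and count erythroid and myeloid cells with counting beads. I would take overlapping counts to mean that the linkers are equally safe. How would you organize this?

A marrow cell count records what remains at collection, after whatever loss and regrowth the treatment has caused. Your cytometer would therefore describe one dose at one moment. With a matched pair like yours, blood reticulocytes can be near normal at that moment, although four weekly doses leave marked marrow depletion with the sensitive linker and very little with the resistant one. That pattern is known from blood counts and histology, so keep both alongside your flow panel. Above all, move the harvest to day 29.

First, make sure that the conjugates match in hydrophobicity and carry about four drugs per antibody. Test cleavage using eight-drug versions at 500 ng/µL, exposed to 10 ng/µL of neutrophil elastase or proteinase 3 at pH 7.5 and 37 °C for 2 hours, with mass spectrometry as the readout. Check that nonspecific binding is alike by leaving fluorescently labeled material in plasma for 96 hours at 37 °C and measuring high-molecular-weight species on a size-exclusion column.

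Next, assign five or six rats each to vehicle and the two conjugates. Administer 10 mg/kg by vein on days 1, 8, 15 and 22. Collect plasma to establish similar antibody exposure and to follow unconjugated MMAE, expecting higher levels from the sensitive linker.

Follow blood neutrophils and reticulocytes ahead of the day 8 dose and on days 23 and 29. Any claim of delayed injury also calls for a day 5 sample.

At necropsy, fix the sternum and one femur for grading of myeloid and erythroid cellularity. Flush the other femur for cytometry and report absolute cells per femur, because percentages can hide a loss affecting both lineages. If both conjugates empty the marrow, try reducing the dose first.

Run all four doses, and judge the linkers on the late blood counts and sections, with cytometry as supporting evidence.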